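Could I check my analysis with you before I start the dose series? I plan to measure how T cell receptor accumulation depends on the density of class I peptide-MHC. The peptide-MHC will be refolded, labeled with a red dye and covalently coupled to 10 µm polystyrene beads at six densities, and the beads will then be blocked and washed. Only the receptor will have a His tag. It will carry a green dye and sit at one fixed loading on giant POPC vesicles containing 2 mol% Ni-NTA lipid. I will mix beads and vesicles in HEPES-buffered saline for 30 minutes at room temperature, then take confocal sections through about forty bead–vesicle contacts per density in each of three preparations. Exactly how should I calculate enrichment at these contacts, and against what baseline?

The natural measure is green intensity at the contact divided by that on free membrane of the same vesicle, provided that the ratio really reflects receptor binding.

Could the nickel lipid grab the beads directly? Your peptide-MHC has no His tag and the beads are blocked, so that is unlikely to dominate. Could ligand move into the contact and change its density? Covalent coupling prevents that. Could vesicles differ in loading, or lose free receptor to the contact? A same-vesicle denominator handles both, because it compares the contact with the pool actually available to it. Fluid POPC should allow that exchange within 30 minutes.

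The optical concern is harder to dismiss. Polystyrene refracts light strongly and can fluoresce, while red bleed-through or energy transfer could change the green signal with ligand density. An unenriched contact therefore might not read exactly one.

I would use the usual ratio. In an unsaturated section through the contact center, trace equal-width bands along the contact and along free membrane at the same depth, avoiding the contact edges. Calculate enrichment as (mean contact green − contact background) ÷ (mean free-membrane green − local background). Acquire the colors sequentially, and estimate contact background from the corresponding rim of vesicle-free beads at that density.

As the one added control, use beads bearing an irrelevant peptide-MHC at matched densities and labeling. Their ratio, which should be near one, is your nonspecific baseline. Plot both series against measured ligand density, averaging contacts within each preparation and treating the three preparations as your replicates.

I expect enrichment to rise with density, and I am confident in this analysis, though less sure how far your lowest densities will stand above baseline.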